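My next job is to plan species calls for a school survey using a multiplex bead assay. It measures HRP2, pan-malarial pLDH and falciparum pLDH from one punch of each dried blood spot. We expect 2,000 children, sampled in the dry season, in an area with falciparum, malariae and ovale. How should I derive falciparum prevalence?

Some calls could hang on one antibody, and a marker with several sources credits them all to the best-known one. It reminds me of MPP8, a protein used to track the gene-silencing complex HUSH, which also turns up on DNA where HUSH is absent.

My falciparum pLDH bead might similarly capture malariae or ovale, raising apparent falciparum prevalence. Both can trigger the corresponding line alone on the Bioline P.f/P.f/P.v cassette. That finding varies among laboratories, and may not extend to these beads or to light infections, so I need to test it.

I'll code falciparum pLDH without HRP2 as "malaria positive, species unresolved", regardless of intensity. A second punch will go for four-species PCR before any such child joins the falciparum count. First, I'll run confirmed single-species malariae and ovale samples over the beads and calculate specificity for each separately.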